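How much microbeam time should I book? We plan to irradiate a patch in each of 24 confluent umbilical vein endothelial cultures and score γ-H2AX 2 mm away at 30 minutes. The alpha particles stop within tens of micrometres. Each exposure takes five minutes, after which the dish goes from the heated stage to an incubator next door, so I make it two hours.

Stray dose would be most people's concern, but particles with that range can't scatter 2 mm through the culture. What bothers me is that your timetable has each sample travelling while its response is still spreading.

Cells that hand on a signal by secreting it afresh probably need it to linger nearby, and jostling washes it into the bulk liquid. Your transfer could do that, leaving you with 24 consistent but misleadingly low scores.

In brain endothelium, limited evidence indicates that moving dishes reduces bystander damage at this distance. Your cells may differ, so settle that before booking the main run. Arrange a pilot with some dishes left on the heated stage, medium unchanged, and others taken next door. Include shams for both, fix at 30 minutes, and compare the excess over sham. If carrying lowers it, allow about 35 minutes of stage time per dish, or 14 hours plus shams and setup. Keep the short booking only if the pilot excludes a loss large enough to matter.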